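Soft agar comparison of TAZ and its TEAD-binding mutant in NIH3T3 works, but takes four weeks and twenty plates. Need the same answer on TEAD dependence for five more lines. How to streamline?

Switch to growth in ultra-low attachment 96-well plates with an ATP readout. It takes about a week, needs roughly one plate per line, and generally tracks soft agar well.

Use selected pools of vector, TAZ and the binding mutant on the same background, checking for comparable expression by western. Seed about 1,000 to 2,000 cells in 100 µl, six wells each, and read with CellTiter-Glo 3D at day zero and day five to seven. Run a parallel ordinary plate to separate anchorage independence from a general growth advantage. Express the mutant's gain over vector as a fraction of TAZ's gain, across three independent runs. The mutated surface may serve other partners too, so before calling a line TEAD dependent, check that knocking down its expressed TEADs also removes TAZ's gain over vector.

Include your NIH3T3 set in the first run, since you already know what it should show. Look at the wells before lysing, because some lines survive as clumps, and add 0.5 to 1% methylcellulose if they do.

If you need true colony formation, shrink the agar assay to 96 wells, with 50 µl of 0.6% base and 1,000 to 5,000 cells in 75 µl of 0.35% agar. Read with resazurin after 7 to 10 days, and keep full-size plates for ambiguous lines.

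Any line that already grows well in suspension with vector alone will leave little room for TAZ to add anything. There, knock down the TEADs, or deplete endogenous TAZ and rescue with siRNA-resistant versions of your two constructs.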